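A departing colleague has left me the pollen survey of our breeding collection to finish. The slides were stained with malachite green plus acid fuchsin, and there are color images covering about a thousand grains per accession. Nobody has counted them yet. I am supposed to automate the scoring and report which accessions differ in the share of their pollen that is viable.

These images arise from two dyes, with malachite green coloring the walls and fuchsin coloring the cytoplasm. The red channel consequently shows every grain, while green picks out cytoplasm. In some genotypes, viable grains also sprout small stained blobs, probably contents forced out during preparation, and only green records them.

My first instinct was to use one size floor, small enough for aborted grains. But then blobs could enter my numerator without entering my denominator. One for every ten viable grains would overstate viability by a tenth, however many fields I counted, and could invent or erase a difference between accessions.

So I will first measure hand-identified aborted grains, viable grains, and blobs throughout the collection. My red floor belongs beneath the tiniest aborted grains, and my green floor just beneath the tiniest viable ones. Then I will report 100 × summed green counts / summed red counts.

I have no firm figure for the gain, so I will check overlays and manual scores accession by accession. Wherever blobs are as big as viable grains, I will count by eye.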